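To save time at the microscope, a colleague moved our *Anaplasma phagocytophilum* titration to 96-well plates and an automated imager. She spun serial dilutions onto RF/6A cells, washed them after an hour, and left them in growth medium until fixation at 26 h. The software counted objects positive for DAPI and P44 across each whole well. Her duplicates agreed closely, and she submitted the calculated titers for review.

These titers are probably too low, and the plate should be repeated. Vacuoles in RF/6A cells start discharging bacteria at about 18 h. By 26 h, many primary vacuoles are gone and small secondary ones have appeared. An imager cannot count what has left, and duplicates agree because they share the loss. The shortfall may be around fourfold, but that is no basis for rescaling.

The essential change is to dispense chloramphenicol into all wells at 16 h, to a final 105 µM (34 µg/ml). It stops the bacterial protein synthesis needed for exocytosis. Leave it on, and fix at 24 to 26 h in ice-cold methanol for 10 min. For whole-well images, infectious units/ml equals the vacuole count times the fold dilution, divided by the inoculum volume in ml.

Before accepting the output, check that counts track dilution and that vacuoles are full and perinuclear. Clusters of single-bacterium vacuoles suggest a late or failed block. The schedule is established for only one strain, so for another, locate the start of release with hourly supernatant transfers and dose two hours earlier.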